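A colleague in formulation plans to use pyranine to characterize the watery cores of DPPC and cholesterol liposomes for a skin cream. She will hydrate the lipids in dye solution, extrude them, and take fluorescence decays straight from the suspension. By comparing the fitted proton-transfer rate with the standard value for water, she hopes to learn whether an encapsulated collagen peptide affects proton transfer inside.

The plan needs a purification step and a different reference. In POPC vesicles, enclosure alone cuts pyranine's apparent rate nearly in half. Her lipids may behave similarly, though that needs checking, and free dye in her suspension would obscure any slowing. She should prepare equally loaded liposomes without peptide and pass both formulations over Sephadex G-25. She can then fit the initial 470 nm decays, excited at 400 nm, taking the instrument response into account. I recommend judging the peptide solely against the rate measured in those purified blank liposomes.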